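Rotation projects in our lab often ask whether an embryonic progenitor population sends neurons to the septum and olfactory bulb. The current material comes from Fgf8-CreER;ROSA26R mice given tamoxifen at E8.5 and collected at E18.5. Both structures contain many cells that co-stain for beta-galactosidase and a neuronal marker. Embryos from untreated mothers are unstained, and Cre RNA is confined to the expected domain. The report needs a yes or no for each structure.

A rushed map could mistake unstained tissue for tissue receiving nothing, through poor recombination or incomplete reporting. Here both targets are stained, so read them normally.

1. Confirm co-labeling across animals, because the claim concerns neurons.
2. Show the untreated controls, which argue against leakiness.
3. Answer yes for both. Missed cells cannot overturn positive label, so another reporter is unnecessary.
4. Check that your report claims no absences. Labs differ on ROSA26R's completeness, so those would require testing Cre timing and efficiency, then comparing a neuronal reporter.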